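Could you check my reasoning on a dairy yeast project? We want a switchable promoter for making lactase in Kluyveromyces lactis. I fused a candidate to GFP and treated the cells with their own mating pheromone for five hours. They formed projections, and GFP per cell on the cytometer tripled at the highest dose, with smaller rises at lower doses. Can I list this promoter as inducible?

Dividing treated by untreated fluorescence credits the promoter with any general rise in protein per cell. In sensitized Saccharomyces cerevisiae, pheromone can raise reporters three- to fourfold regardless of promoter, even without FAR1, and that rise also depends on dose and Ste12. Whether your species does this needs checking.

Treat matched constitutive GFP strains and reporter-free cells alongside yours. Subtract treatment-matched autofluorescence, divide by linear side scatter, and recalculate the ratios. The constitutive controls should land near one. If they do and your candidate stays clearly higher, confirm induction by measuring mRNA.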